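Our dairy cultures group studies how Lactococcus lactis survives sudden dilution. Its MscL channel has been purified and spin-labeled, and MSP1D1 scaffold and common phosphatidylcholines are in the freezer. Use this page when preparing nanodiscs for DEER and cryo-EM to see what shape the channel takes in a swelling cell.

1. **Try DSPC first, assembling at room temperature.** Although it is long and melts near 55 °C, it can favor flattened, expanded channels in discs, possibly through tension from sparse packing.
2. **Make matching DOPC discs as your reference.** Bulk thickness suggests that thinner lipids should encourage flattening, but in discs they can leave MscL shut.
3. **Compare both by DEER before imaging.** Look for a repeatably larger departure from predicted closed distances in DSPC. The effect is known only for the E. coli channel, so ours needs its own check.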